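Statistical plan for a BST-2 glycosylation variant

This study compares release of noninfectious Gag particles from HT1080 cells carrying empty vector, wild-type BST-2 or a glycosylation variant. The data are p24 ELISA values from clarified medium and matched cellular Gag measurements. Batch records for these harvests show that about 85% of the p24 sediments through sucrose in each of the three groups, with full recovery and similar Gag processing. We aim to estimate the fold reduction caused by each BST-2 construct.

The analysis will use clarified-medium values directly. Such values understate restriction when non-pelletable p24 makes up more of the restricted sample than of the control. That behavior varies among laboratories and needs a local check, which our batch records supply: the sedimenting share is the same in every group, so it cancels from each ratio.

We will normalize medium p24 to cellular Gag, divide the empty-vector value by each construct's value within each replicate, and report geometric mean ratios with confidence intervals. No further fractionation is required.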